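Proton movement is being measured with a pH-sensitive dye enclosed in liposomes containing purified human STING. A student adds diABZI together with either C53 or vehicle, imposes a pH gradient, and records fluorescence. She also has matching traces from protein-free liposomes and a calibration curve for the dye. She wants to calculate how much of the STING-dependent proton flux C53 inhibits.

Start from what generates the signal. In cells, STING must pass through the Golgi before most LC3 lipidation occurs. C53 supplied with the agonist can interrupt that journey while sparing TBK1 activation, so a lost response has two possible causes. That effect varies between labs and should be checked by imaging in any cellular follow-up.

Here, STING already sits in the liposome membrane being measured. There is no journey to interrupt, so simultaneous addition is appropriate.

Each trace reflects flux through STING plus background leak. Convert fluorescence to pH and fit the initial slope, r. With matched liposomes, buffers and gradients, subtracting the corresponding protein-free slope leaves STING's contribution:

J(vehicle) = r(STING, vehicle) − r(empty, vehicle)

J(C53) = r(STING, C53) − r(empty, C53)

Their ratio is the share of activity remaining, which gives:

Fractional inhibition = 1 − J(C53)/J(vehicle)

The student should calculate this for independent preparations and report the mean and spread. The empty liposomes also reveal whether C53 disturbs the dye or bilayer. Her dosing schedule can stay as it is.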